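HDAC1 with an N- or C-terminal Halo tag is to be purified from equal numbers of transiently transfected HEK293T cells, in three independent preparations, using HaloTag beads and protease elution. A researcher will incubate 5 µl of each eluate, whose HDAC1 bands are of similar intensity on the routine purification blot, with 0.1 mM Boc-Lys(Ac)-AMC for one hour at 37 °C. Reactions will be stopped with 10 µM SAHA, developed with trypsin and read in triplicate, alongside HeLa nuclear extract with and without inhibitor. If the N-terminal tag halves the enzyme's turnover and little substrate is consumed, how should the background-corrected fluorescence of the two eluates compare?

I'll start with whether anything runs out or saturates. Assuming a 50 µl reaction, there are 5 nmol of substrate against, very roughly, a picomole of enzyme or less. With little consumed, both reactions see nearly constant substrate, so product tracks turnover even if the enzyme is not saturated. A few percent conversion gives low micromolar AMC, comfortably measurable and normally linear. SAHA at 10 µM is roughly a hundredfold or more above its inhibitory concentration, so deacetylation stops, while trypsin is unaffected and develops both samples alike.

Could unequal enzyme amounts hide the difference? The N-terminal eluate would need twice as much HDAC1. A blot is approximate, but similar unsaturated bands across three preparations make a consistent twofold excess unlikely.

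I also notice that protease elution leaves Halo on the beads. I therefore take the stated halving to describe the recovered enzyme, for example through altered folding or partner assembly in the cell. Simple obstruction by the attached tag would disappear on cleavage.

Given that halved turnover, I expect the N-terminal eluate to give about half the background-corrected fluorescence of the C-terminal eluate, with the inhibited HeLa extract near background.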